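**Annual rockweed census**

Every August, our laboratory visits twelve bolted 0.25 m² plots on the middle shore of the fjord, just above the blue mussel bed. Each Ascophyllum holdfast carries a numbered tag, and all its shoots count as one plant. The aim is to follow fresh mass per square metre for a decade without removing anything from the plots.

1. Leave tangled canopies intact and record mussel fouling. Separating shoots tied by byssus breaks off the tissue we are monitoring.
2. For plants above 10 cm, measure longest length (L) and girth 2–3 cm above the holdfast (c). Never substitute maximum girth. Although it calibrates better, trapped mussels enlarge it, making settlement resemble growth.
3. Hold tape height and tension steady, because a 10% girth error shifts estimated mass by about a fifth.
4. Take only length for plants of 2–10 cm. Tally anything shorter, as it weighs almost nothing.
5. Measure about 200 off-plot plants identically, then harvest, clean and weigh them. This supplies masses (B) while sparing the plots.
6. Fit ln(B) = a + b ln(L × c), with a separate ln(L) model for small plants. Apply a bias correction, since plain back-transformation underestimates mean mass.
7. Sum each plot and divide by 0.25 m². Totals are more dependable than individual estimates.
8. Remeasure a subset and compare totals with nearby harvested quadrats, because this protocol rests on limited field experience.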